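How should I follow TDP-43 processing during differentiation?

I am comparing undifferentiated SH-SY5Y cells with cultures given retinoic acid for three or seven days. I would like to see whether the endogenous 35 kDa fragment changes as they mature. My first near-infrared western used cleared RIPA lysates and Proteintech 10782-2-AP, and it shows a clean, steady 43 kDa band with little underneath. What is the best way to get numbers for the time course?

Most people would turn up the exposure, but that brightens the background too. Instead, run a fresh blot with Abcam ab57105 at 1:1,000 overnight at 4°C and an anti-mouse secondary. Your polyclonal can overlook basal amounts of the fragment even though its immunogen overlaps it, so empty space does not establish absence. The switch does not help in every lab, so compare both antibodies on your undifferentiated lysate. Once the fragment stands well above background, measure unsaturated, background-subtracted bands and report fragment/loading control and fragment/full-length relative to undifferentiated cells.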